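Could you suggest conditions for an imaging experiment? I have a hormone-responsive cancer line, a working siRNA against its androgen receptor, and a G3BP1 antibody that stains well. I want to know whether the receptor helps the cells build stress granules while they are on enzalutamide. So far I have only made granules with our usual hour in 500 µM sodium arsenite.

Use about 20 µM arsenite after 24 hours in 10 µM enzalutamide. The drug sensitizes receptor-positive cells, so together they induce granules although neither does alone. In control-siRNA cells, find the lowest arsenite dose that gives clear granules with drug while vehicle stays at background. Compare knockdown with control there at 30, 60 and 75 minutes. Expect a delay that fades by about 75 minutes. Above roughly 100 µM the difference disappears, so your usual dose risks a false negative. These numbers rest on limited evidence, so confirm with another siRNA.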